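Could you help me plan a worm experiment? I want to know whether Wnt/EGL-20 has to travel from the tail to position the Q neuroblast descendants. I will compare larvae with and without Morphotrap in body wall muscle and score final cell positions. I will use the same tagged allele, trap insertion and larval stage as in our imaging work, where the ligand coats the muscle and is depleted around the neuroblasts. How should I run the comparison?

Run it as a standard trap experiment. A trap misleads when it fails to capture the particular tagged ligand, leaving a normal phenotype that says nothing about dispersal. That happens with YPET-tagged EGL-17 and muscle Morphotrap in worms. Your own fusion, however, accumulates on this very trap and is depleted at the targets at the relevant stage, so the manipulation is doing its job.

Cross your neuroblast marker into the tagged line with and without the trap. Grow both groups together, well fed and at the same temperature, and collect larvae at the same stage, once migration has finished. With genotypes concealed, score the QL and QR descendants separately against fixed landmarks such as the seam cells. Compare the position distributions and the fraction of animals with misplaced cells, counting each animal as one observation per lineage.

A shift in trap animals supports a requirement for EGL-20 dispersal, while unchanged positions mean that the lineage tolerates the depletion you produce. Set up the crosses with your existing allele and trap, and interpret the positions directly.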